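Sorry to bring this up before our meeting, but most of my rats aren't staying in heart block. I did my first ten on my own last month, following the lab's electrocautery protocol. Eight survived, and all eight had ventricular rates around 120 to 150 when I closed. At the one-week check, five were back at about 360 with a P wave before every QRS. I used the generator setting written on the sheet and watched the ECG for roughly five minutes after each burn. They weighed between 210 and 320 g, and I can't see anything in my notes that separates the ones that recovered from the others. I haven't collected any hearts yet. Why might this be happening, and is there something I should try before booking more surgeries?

Most likely you're stunning the conduction tissue without destroying it, which is common when learning. Heat and swelling from a near miss cause block that resolves over days. I'd hold off booking and consider these causes, in order:

- The tip may be slightly off target or the lesion too shallow. Have an experienced colleague check your landmark, angle and lesion depth on cadavers.
- The burn may be too weak despite the correct setting. Use a clean tip, dry field, good return pad contact and timed application.
- Five minutes may miss early recovery. Watch for 15 to 20, and reapply within your protocol's limits if conduction returns.

The quickest way to find out is to collect hearts from the five recovered rats, plus a blocked one if it can be spared. Request serial trichrome sections through the AV junction. A scar beside the node or bundle indicates placement, while a small scar on target with surviving fibers indicates insufficient heating. Repeat the ECGs on the other three too.

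Then try three or four rats within a narrow weight range, say 230 to 270 g, so that depth is comparable, with ECGs on days 1, 3 and 7. If conduction still returns, operate alongside your colleague before increasing power. If you use an inserted needle, which can stick and cause bleeding, also ask about resting a polished, blunt 0.8 mm tip between the fat pad and aorta, clear of the aortic wall. Results vary between labs, so pilot it with the same ECG checks.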